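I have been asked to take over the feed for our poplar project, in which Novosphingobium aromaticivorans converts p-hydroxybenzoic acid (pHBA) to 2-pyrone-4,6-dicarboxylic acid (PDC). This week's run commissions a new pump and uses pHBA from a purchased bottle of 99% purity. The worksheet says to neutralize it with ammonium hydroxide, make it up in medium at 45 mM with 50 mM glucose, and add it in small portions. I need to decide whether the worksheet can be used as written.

The ammonium that neutralization puts into a feed comes from all the acids present, since each one takes its share of base. When alkaline poplar liquor is extracted at pH 2 and dried to an oil, other acids apparently come along, and the demand can reach about four ammonium ions per pHBA. That can inhibit the cells. With such liquor I would extract near pH 5.5 and back-extract into plain water.

But this week's pHBA comes from a reagent bottle. There are no co-extracted acids to neutralize, so the ratio is about one, and an extraction would only lose material.

My 45 mM feed will therefore bring about 45 mM ammonium. Provisionally allowing another 0.6 per pHBA for pH control gives 45 × 1.6 = 72 mM, below the roughly 100 mM at which conversion starts to suffer. The base log will tell me our actual allowance.

I will follow the worksheet, sizing the portions to keep reactor pHBA below 20 mM and checking as usual for about one PDC per pHBA.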